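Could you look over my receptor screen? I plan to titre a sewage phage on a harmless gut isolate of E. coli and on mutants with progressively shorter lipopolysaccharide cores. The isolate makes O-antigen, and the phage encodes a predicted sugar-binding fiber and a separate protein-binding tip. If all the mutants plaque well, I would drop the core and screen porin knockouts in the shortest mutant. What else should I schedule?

Schedule a mutant that loses a core sugar but keeps its O-antigen. Your truncations remove both, which can uncover a protein that lets the phage bypass a sugar it needs on the parent. This happens with the Salmonella phage Gifsy-1, and your phage's two binding proteins make it a risk worth testing.

Look up your isolate's core type and, if it allows, delete the transferase for a side-branch sugar. Confirm by silver staining that the O-antigen ladder remains, then plate on the mutant and its complemented derivative. Resistance that complementation reverses shows a requirement for that sugar, however well the truncations plaque. Main-chain sugars cannot be tested this way.

Also delete O-antigen synthesis genes to make a rough strain with a complete core. Compare the truncations with it for both plating and adsorption, since cells that bind phage poorly can still give plenty of plaques.

Make each porin knockout in the smooth isolate as well as a rough background, and call a porin necessary for wild-type infection only if its loss protects smooth cells.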